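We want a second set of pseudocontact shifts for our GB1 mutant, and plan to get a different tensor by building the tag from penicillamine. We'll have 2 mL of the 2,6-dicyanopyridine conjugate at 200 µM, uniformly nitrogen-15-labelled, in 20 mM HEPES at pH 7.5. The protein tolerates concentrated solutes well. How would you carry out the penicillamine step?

You will be choosing conditions for a charged reagent, starting from a stock with very few ions in it. It is tempting to copy a related ligation, but a shared reactive group doesn't guarantee a shared rate, particularly when the surrounding charges differ.

Penicillamine, like cysteine, has a carboxylate, and aminothiols without one react more readily. With 10 mM cysteine, a whole night converts neither nitrile in the absence of salt, and only one in 300 mM NaCl. Salt perhaps masks an electrostatic repulsion, but this is unproven. Simply adding millimolar penicillamine to your stock would probably leave the site incomplete, and poor shifts might persuade you that this tag is useless.

Add salt explicitly and make the aminothiol concentrated, because double condensation needs both. Bring your sample to 8 mL, with final concentrations of 50 µM protein, 0.5 M penicillamine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. Incubate for 30 minutes at 25 °C. The finished product is 391 Da heavier than the untagged protein, while 259 Da indicates a single addition. Return to HEPES once conversion is complete.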